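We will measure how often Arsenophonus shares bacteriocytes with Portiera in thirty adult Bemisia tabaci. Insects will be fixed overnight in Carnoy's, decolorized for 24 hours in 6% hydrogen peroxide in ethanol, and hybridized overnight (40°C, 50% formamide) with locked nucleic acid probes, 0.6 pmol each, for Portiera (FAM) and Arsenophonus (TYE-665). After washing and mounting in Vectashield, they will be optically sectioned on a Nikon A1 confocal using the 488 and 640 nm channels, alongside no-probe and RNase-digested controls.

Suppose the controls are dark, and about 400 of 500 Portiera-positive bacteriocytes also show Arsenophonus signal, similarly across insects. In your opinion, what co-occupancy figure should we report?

I start with what the far-red channel records, which is light from anything excited at 640 nm. Could FAM on abundant Portiera masquerade as Arsenophonus? FAM emits near 520 nm and is essentially unexcited at 640 nm, while TYE-665 emits near 665 nm, so leakage should be negligible with ordinary filters, especially with sequential scanning. If Arsenophonus were absent and leakage were responsible, I would expect a faint copy of the Portiera pattern in every comparably bright cell. Instead, about 100 Portiera-positive cells lack the signal.

What else could glow? Whitefly tissue autofluoresces, but the dark no-probe control excludes that at these settings, and the dark RNase control argues against probe simply sticking to tissue. Neither excludes the Arsenophonus probe binding Portiera RNA. That, however, should also light up virtually every bacteriocyte, and locked nucleic acid probes in 50% formamide should discriminate well. Arsenophonus is also an established resident of these cells.

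Could signal be hidden? Very sparse bacteria might be missed, but every scored cell has already admitted the Portiera probe, and far-red light generally travels through tissue better than green. I see no reason for poor access or depth to shift the count much.

I would report about 80% co-occupancy: roughly 400 of 500 Portiera-positive bacteriocytes, across thirty adults, also contained detectable Arsenophonus.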